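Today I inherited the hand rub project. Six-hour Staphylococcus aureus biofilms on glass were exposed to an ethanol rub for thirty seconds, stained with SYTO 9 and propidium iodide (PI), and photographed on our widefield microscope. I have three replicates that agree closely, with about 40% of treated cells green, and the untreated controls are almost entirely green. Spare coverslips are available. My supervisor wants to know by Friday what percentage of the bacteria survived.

I should report 40% as a ceiling on survival among imaged cells and 60% as a floor on damage, then examine the green cells at higher resolution. SYTO 9 binds the cell perimeter as well as nucleic acids, and PI does not displace it there. A damaged cell that has apparently lost its nucleic acids gives PI nothing to bind, so it becomes a green ring, which our widefield optics blur into a healthy-looking dot. Matching replicates could all share this error, and green controls cannot exclude it.

Here is my plan.

1. I will image treated, untreated and killed cells by structured illumination microscopy to separate rim from interior.
2. I will score the channels separately, since dominant colour hides double staining. Green interiors without PI are intact (I). Red interiors, with or without green rims, are damaged (R). Hollow green rings without PI are also damaged (H).
3. I will calculate the intact fraction as I/(I+R+H). Counting rings as live inflates it by 1+H/I, so if half my green cells were hollow, 40% would become 20%. Each treatment needs its own measurement.
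4. I will image the same cells after adding DAPI, then PI, then SYTO 9, which goes last because 405 nm light also excites it. Empty cells should appear only at the end, as rings. FM 1-43 can confirm the rim's location.
5. I will count colonies, because intact membranes do not prove viability.

I must also watch for red shells around green interiors. They suggest extracellular nucleic acids coating intact cells, and if they are common, neither limit holds.

The evidence for rings is qualitative, mainly from young, ethanol-treated biofilms of one S. aureus strain, and the binding target is unknown. Other labs' results are mixed, so I need to check with our strain and dye concentrations.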